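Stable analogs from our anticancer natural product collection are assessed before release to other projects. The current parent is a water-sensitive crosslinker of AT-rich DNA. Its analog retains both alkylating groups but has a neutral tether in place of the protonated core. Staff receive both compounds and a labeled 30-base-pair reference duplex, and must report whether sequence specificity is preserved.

1. Assess the core's role at accepted and rejected sites separately. If it attracts AT-rich grooves and clashes with guanine, its removal can reverse preference. The analog may then barely crosslink the reference duplex, which must never be its only positive control.
2. Prepare matched single-site duplexes with GC changes at central, reacting and flanking positions. Include single and double changes, because single ones may be tolerated.
3. Expose the full panel to each compound at matched pH. Keep each compound's best substrate below saturation so that differences remain visible.
4. Calculate crosslinked/(crosslinked + uncrosslinked) intensity from denaturing gels. Rank within compounds, since effective doses differ.
5. Locate adducts by heat depurination, piperidine cleavage and fragment analysis, because single-strand adducts give no crosslink band.
6. Compare the intact duplex's added mass with the expected value. This checks composition but cannot distinguish isomers.
7. Release the analog only if rankings and reaction sites match, including rejected sites. Decide from these measurements, because evidence for reversal is narrow and does not cover every analog.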